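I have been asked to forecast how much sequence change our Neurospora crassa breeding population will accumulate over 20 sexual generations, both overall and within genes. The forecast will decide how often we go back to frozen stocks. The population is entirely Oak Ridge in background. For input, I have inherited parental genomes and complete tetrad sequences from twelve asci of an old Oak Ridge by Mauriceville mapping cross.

I need a rate that belongs to our stocks. Mauriceville (FGSC2225) has a defective rid gene and largely lacks repeat-induced point mutation (RIP), even when its partner is competent. Including its nearly unchanged chromosomes would cut my overall forecast roughly in half.

I'll therefore assign mutations to parents by flanking markers, counting 2:2 events once and listing 3:1 events separately. I'll divide counts by simulated recovery within duplicates, their 400 bp flanks and other sequence, then divide each parent's sum by twelve.

Does each side actually perform RIP? I'll read rid and look for strand-clustered C-to-T or G-to-A changes in duplicates. That also tests Mauriceville's deficiency, which is thinly documented and possibly partial.

If Oak Ridge passes, twenty times its own rate is my first approximation per genome, ignoring selection and depletion of RIP targets. For genes, I'll use its directly counted coding mutations, since scaling the total would overshoot about tenfold. Vegetative growth needs a separate allowance. Before fixing the schedule, I want several pilot crosses among our founders, because even proficient strains vary considerably.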